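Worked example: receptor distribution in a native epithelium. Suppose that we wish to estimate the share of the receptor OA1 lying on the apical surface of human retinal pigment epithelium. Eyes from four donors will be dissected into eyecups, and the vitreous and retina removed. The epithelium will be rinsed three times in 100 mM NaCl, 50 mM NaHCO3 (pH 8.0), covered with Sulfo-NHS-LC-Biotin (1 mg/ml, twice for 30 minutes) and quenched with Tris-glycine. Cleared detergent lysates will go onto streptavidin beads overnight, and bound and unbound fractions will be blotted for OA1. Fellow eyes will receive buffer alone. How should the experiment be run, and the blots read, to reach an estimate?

I'll follow the receptor from the eyecup onward. Removing the retina exposes the apical membrane, and rinsing clears competing amines. Could the reagent also reach internal OA1? Its charged sulfonate keeps it out of intact cells, so entry requires damage. If the surface share were a few percent, a few percent of fully permeable cells could matter. However, carefully handled, fresh epithelium should largely exclude it, and labelling leaky cells would also tag actin, which I can check on the same blot. I don't expect entry to dominate. The basolateral side faces away from the solution, behind tight junctions, provided I keep the reagent clear of cut edges.

After quenching, no reactive ester should remain to label proteins released by lysis. Clearing is the next place I could lose receptor, since OA1 resides in melanosomes and pigment pellets readily. Losing half the internal pool would nearly double a small surface share. Detergent should dissolve the melanosomal membrane while leaving the melanin behind, so I expect a modest loss, and one blot of the pellet will check it.

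On the beads, labelled receptor could escape capture or resist elution. Excess beads overnight and elution in reducing SDS buffer should recover most of it, which I can confirm by checking that bound plus unbound matches input. Any surface receptor that escapes labelling would make my estimate somewhat low.

I would run the experiment as planned, using fresh eyes, ice-cold solutions and freshly dissolved reagent, and washing after the quench. I'd blot input, bound and unbound fractions for OA1 and actin within the linear range, scaling each band to its whole fraction. For each donor, the apical share is bound OA1, less the fellow eye's proportional background, divided by bound plus unbound. With actin absent from the bound lane, I'd report the four values and their mean as a fair estimate of apical OA1.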